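Things that travel together get measured as one thing. Consider purified gene delivery vectors in neutral buffer. They gather into clumps, probably through sugars on their envelopes, and a light-scattering instrument reports objects several times wider than one vector. Take those for individuals and you imagine a few giants where there are many ordinary particles. Now carry that thought to a class practical.

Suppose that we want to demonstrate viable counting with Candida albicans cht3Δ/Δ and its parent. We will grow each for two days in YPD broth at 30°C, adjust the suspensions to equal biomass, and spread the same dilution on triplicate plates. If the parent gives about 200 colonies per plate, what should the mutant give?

Expect fewer. Without its chitinase, the mutant remains in clusters even in stationary phase. A cluster founds one colony, just as a vector clump yields one size. If its particles hold four times as many similarly sized cells, you'll see about 50 colonies, and the class may declare three quarters of the cells dead.

Serum can disperse the vectors, but these cells share walls, so we intervene during growth. The defect appears in YPD broth at 30°C and 37°C, but isn't evident on nutrient-poor Winge agar at 30°C. Give both strains 24 hours on that agar, restreak for 14 hours, and collect directly into PBS. Before plating, check under the microscope that both are mostly single cells and budding pairs.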